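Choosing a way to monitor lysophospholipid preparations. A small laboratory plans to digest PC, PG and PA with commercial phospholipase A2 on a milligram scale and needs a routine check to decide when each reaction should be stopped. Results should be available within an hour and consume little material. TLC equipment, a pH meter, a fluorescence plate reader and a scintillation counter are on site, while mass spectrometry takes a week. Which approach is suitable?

TLC is the best routine choice. It shows substrate and lysolipid directly for all three classes, uses a few micrograms and takes about 30 to 45 minutes.

Sample before adding enzyme and at roughly 15, 30, 60 and 120 minutes. Quench aliquots containing 10 to 20 µg of lipid with EDTA in excess of the calcium, then extract with a small volume of chloroform/methanol in glass. Acidify the aqueous phase to about 0.1 M HCl for PA and PG, since their lysolipids otherwise extract poorly. Spot 5 to 10 µg on silica gel 60 beside substrate, lysolipid and fatty acid standards, and develop for 6 to 8 cm in a saturated tank.

Chloroform/methanol/water (65:25:4) suits PC and PG. For PA, which tends to streak, start with chloroform/acetone/methanol/acetic acid/water (50:20:10:10:5). Each lysolipid runs below its parent, with fatty acid near the front. Spray with 0.05% primuline in acetone/water (80:20) and view under long-wave UV. Molybdenum blue can then confirm which spots contain phosphorus. Iodine also works but stains saturated lipids poorly.

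Include a substrate lane at 5% of the starting load, and stop when the remaining substrate is fainter than this, indicating that roughly 95% or more has been consumed. Longer incubation encourages acyl migration and side reactions. Run a small pilot for each lipid and enzyme lot, because rates differ and the reaction continues while the plate develops. If digestion stalls, check pH, calcium and dispersion before adding enzyme, particularly with PA, which aggregates with calcium.

Bee venom preparations can convert some LPA to monoglyceride, probably through contaminating phosphatase, so PA loss may overstate yield. Monoglyceride can hide near the front, so also run the PA pilot in hexane/diethyl ether/acetic acid (60:40:1) beside a monoglyceride standard. If it accumulates, stop earlier, use less enzyme or try a purer preparation.

The pH meter is useful for continuous monitoring of larger, weakly buffered reactions by titration, but a milligram releases only about 1.3 µmol of acid. A plate-based free fatty acid kit is better for many parallel reactions, although it cannot show that the lysolipid is intact. Radiotracer with TLC and scintillation counting is worthwhile when precise conversion figures are needed, provided the input and both extraction phases are counted. Reserve mass spectrometry for confirming the final products.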